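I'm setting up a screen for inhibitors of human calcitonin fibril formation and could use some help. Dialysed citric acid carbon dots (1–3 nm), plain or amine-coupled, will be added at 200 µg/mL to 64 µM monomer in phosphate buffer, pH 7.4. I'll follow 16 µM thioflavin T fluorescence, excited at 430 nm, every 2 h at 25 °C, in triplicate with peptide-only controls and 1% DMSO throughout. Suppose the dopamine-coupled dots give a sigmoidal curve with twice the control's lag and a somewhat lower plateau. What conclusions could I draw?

Consider what a calcitonin molecule meets in your well. At pH 7.4 it has little net charge and readily associates, and at 64 µM, about 220 µg/mL, it is surrounded by a similar mass of dots. During the lag it can meet either other peptides or a dot surface, where catechols offer aromatic contacts and hydrogen bonds. Binding there could readily delay nucleation. Once enough fibrils form, growth accelerates and thioflavin T lights up.

The dye has a complication, because citric acid dots can absorb near 430 nm, emit near its emission band or compete for binding. However, steady emission adds an offset and steady absorption or quenching scales the signal. Neither moves the lag or midpoint of a baseline-subtracted, normalised sigmoid. To fake a doubled lag, the dots would have to conceal the whole early rise and then let the signal appear, which is unlikely when the final plateau is only somewhat lower. A modest optical loss could easily explain that plateau, though.

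Over the hours between readings, some attached dopamine may also oxidise, darkening the dots or forming quinones that react with peptide amines. Gradual darkening would mainly depress the later readings, so it is also a poor explanation for the lag. Reaction with peptide would be a real route to delayed assembly, but would mean you shouldn't assume reversible binding. Dialysis makes free dopamine an unlikely major contributor.

You could conclude that the dopamine-coupled dots delay calcitonin fibril formation under these conditions, probably by interfering with nucleation or early growth, while fibrils still form eventually. Crediting the dopamine coupling depends on their outperforming your plain dots. I wouldn't claim less final fibril from the plateau alone. For that, run dots with dye but no peptide, add dots to finished fibrils to measure the immediate signal loss, and quantify the soluble peptide remaining at the end.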